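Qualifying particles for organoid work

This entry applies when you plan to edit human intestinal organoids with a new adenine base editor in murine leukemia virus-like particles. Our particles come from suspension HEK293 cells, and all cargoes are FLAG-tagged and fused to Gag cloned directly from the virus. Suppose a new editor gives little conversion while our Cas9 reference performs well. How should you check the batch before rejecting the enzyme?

1. Blot for FLAG and p30 beside Cas9 particles made in parallel, because sequencing cannot distinguish scarce editor from weak editor.
2. If p30 is low, fix production, since particles are lacking.
3. If content is similar, test by mRNA delivery, which bypasses packaging.
4. If editor per p30 is low, try human-codon-optimizing only the fusion's Gag. Native Gag sequence limits AncBE4max supply in Gesicle 293T cells and might do likewise here.
5. Because our system differs, compare against the native fusion at nonsaturating doses, and switch only if content and editing improve.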